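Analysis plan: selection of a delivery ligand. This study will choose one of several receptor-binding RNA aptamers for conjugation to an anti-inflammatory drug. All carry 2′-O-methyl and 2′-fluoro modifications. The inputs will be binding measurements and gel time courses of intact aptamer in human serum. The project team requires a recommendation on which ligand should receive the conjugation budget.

We will first compare half-lives across our routine serum and at least three other identically handled human sera, none heat-inactivated, sampling duplicates from minutes to 24 hours. Half-lives for this chemistry vary more than tenfold between sera, so a single-serum cutoff could misdirect the budget. An approved aptamer's oligonucleotide, matched for chemistry and PEG status, will indicate each serum's harshness without setting a threshold. If half-lives differ severalfold, our initial approach will be to tabulate each serum separately and see whether rankings hold. Matching lower bounds will remain unranked. We will fund conjugation only after this comparison.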